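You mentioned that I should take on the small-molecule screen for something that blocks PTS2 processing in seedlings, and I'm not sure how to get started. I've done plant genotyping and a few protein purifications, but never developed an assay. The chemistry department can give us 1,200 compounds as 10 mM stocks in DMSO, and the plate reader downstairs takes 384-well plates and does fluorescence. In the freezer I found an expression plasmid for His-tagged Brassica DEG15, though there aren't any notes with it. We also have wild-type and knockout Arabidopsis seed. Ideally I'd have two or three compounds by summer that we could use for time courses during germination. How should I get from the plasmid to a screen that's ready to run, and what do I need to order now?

First establish that you can make DEG15 that specifically processes PTS2. Bacterial preparations may act only as a general protease, even with calcium and calmodulin, so you could end up screening the wrong activity. If yours passes, I'd screen it against a quenched fluorescent peptide, then test the hits in seedlings.

Send the plasmid for whole-plasmid sequencing this week. Assuming a T7 vector, try Rosetta(DE3) cells with 0.2 mM IPTG overnight at 18 °C, then nickel purification and size exclusion without protease inhibitors. Use it fresh, as it can digest itself. Make a catalytic serine-to-alanine mutant alongside it, and check that only wild type cuts both thiolase and citrate synthase precursors to mature size, trying 2 mM calcium plus calmodulin. Don't rely on malate dehydrogenase precursor, which even unrelated proteases can cut correctly in vitro.

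Order the cells, resin, mutagenesis primers, both precursor expression constructs, calmodulin, black low-binding 384-well plates and a thiolase antibody now, and borrow a multichannel pipette. Custom peptides take several weeks, so as soon as the enzyme passes, order about 5 mg each of two spanning the thiolase and citrate synthase cleavage sites, with an EDANS/Dabcyl pair if the reader handles 340 nm excitation and 490 nm emission. Start bulking both seed stocks now.

Begin with 25 µl reactions containing 10 µM peptide in 50 mM HEPES pH 8, 100 mM NaCl, 1 mM DTT and 0.01% Triton X-100, which discourages compound aggregation. Include calcium and calmodulin if they helped processing. Titrate the enzyme for a linear signal over 30 to 60 minutes. You're ready when DMSO and no-enzyme controls give a Z-prime above 0.5 on separate days.

Screen at 20 µM, using an intermediate dilution and a 15-minute preincubation, with 0.2% DMSO throughout. Duplicates and controls fit on eight plates. Measure rates, which are less affected by compound fluorescence, then confirm hits with dose responses, the gel assay and an unrelated protease.

Buy fresh powder of the survivors and test seedlings at 1 to 100 µM, blotting for thiolase precursor with the knockout as your positive control. Leave two months for this, since uptake and toxicity may eliminate most hits.

If neither peptide is cleaved by validated enzyme, try a full presequence between two fluorescent proteins. If no preparation processes both precursors after six weeks, screen seedlings directly by western, using 150 pools of eight compounds. You may well need this route, so get the blot working early.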